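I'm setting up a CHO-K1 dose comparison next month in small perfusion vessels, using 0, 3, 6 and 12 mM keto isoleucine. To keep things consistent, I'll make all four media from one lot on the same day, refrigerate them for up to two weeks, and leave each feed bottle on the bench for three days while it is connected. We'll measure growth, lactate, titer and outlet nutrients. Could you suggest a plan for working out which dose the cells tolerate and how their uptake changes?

Your dose series could also be a riboflavin series running in the opposite direction. Keto isoleucine can deplete that vitamin in freshly made medium, so your top dose might start with less than half the control's supply. Outlet samples alone would make this look like consumption. The loss is poorly characterized, so measure it in your own bottles.

Before inoculating, quantify riboflavin in all four finished media against an isotope-labeled standard, and check pH, osmolality and keto acid levels. Thiamine cannot stand in for it, since its level barely moves despite some adduct formation.

Reassay cell-free aliquots after two weeks in the cold, three further days on the bench, and incubation under vessel conditions. Choose bottle lifetimes from those results.

If losses exceed assay scatter, try dark bottles with last-minute addition, or replenish the vitamin. Verify either by assay, since neither is proven.

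At steady state, multiply each vessel's own inlet-minus-outlet difference, less in-vessel chemical loss, by perfusion rate and divide by viable density. Call a dose poorly tolerated only if the effect persists with riboflavin matched.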